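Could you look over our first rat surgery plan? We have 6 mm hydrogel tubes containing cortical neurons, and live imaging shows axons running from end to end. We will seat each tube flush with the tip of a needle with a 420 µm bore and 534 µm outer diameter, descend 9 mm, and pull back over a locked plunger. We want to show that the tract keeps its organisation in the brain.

Seating the tube flush makes it bear the load between brain and plunger for all 9 mm. Tissue can push into that bore and compact the neurons and axons before you start pulling back.

Give the needle a temporary closed tip. Use polyurethane tubing of 559 µm inner and 686 µm outer diameter, long enough to grasp above the skull, with free shaft above it. Bag-seal the end, leave 0.5 mm of seal, and cut three axial slits through it. Adjust these in gel until the tip withstands entry but opens with a light tug.

Load the graft with its deep end foremost and add the sterile sheath. After opening the dura and reaching depth, lock the needle and draw the sheath upward to rupture it. Only then raise both over your separately held plunger.

This enlarges the track's cross-section by about 65%, and the benefit has not been quantified. Check a few brains straight after surgery in stained, cleared 2 mm slabs, since thin sections can tear grafts. Look for the same cell body zone and spanning axons seen in your live images.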